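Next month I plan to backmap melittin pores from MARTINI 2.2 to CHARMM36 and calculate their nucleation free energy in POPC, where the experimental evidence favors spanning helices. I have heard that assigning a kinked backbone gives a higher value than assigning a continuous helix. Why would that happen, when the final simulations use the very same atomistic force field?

The force field is the same, but the starting structures differ, and 50 ns windows do not erase them. That is why I should expect a gap of roughly 25 kJ/mol without cholesterol, even though each profile looks converged.

Which structural difference matters is less clear. Kinked preparation leaves some peptides U-shaped, whereas helical preparation leaves most of them spanning. Perhaps trapped U shapes support the pore less well. However, kinked preparation also puts fewer peptides into the coarse-grained pore, and that could account for it instead. I cannot single out the hinge either, since this assignment also frees both end residues.

Labs do not all find the same thing, so I need my own comparison. The helix will be my default, bearing in mind that an imposed helix might persist and give too low a value. I will prepare three independent replicas of each identically, compare peptide counts and shapes after 50 ns of atomistic simulation, and compute both profiles regardless. If they agree within replica error, I will use the helix. Otherwise, I will report both as dependent on preparation.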